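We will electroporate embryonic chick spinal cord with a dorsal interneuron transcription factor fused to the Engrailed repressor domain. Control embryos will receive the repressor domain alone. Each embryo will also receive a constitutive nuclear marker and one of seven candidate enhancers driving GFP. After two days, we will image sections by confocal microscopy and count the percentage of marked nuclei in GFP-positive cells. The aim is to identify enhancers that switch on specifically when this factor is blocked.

We will judge each candidate against an enhancer from an unrelated spinal cord cell type, tested under both effectors. A repressor fusion can raise even unrelated reporters, perhaps through nonspecific activation or increased differentiation. That rise survives comparison with the repressor alone, and it affects microscope counts just as it affects cytometry.

1. We will choose at least one reference, preferably several, in the candidates' backbone. Each must give countable signal at harvest, and the factor must not specifically control the enhancer or its cell type.
2. We will add known induced and repressed reporters, which must move in opposite directions. An enhancerless reporter will measure leakiness only, since it can stay dark while active enhancers rise.
3. Every reporter will be paired with each effector and the marker, using about four embryos per combination in each of two independent experiments.
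4. For each reporter, F will be the mean percentage positive with the fusion divided by the mean with the repressor alone.
5. We will calculate S = F(candidate) / F(reference), estimating its uncertainty from the reporter-by-effector interaction on log percentages.
6. A specific call will require a significant rise and a multiplicity-adjusted confidence interval for S above 1 in both experiments. Increases resembling the reference will be reported as indistinguishable from background, whatever their p-values.
7. We will inspect raw percentages, because high baselines cap F and near-zero baselines make it unstable.
8. We will check hits for overlap with a second-color reporter for the induced cell type. Overlap shows where an enhancer works but cannot establish specific induction.

Background can be roughly two- to fourfold, but evidence for that size is narrow, so our own references will set the bar. Modest real responses may remain hidden, and passing will not demonstrate direct regulation.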